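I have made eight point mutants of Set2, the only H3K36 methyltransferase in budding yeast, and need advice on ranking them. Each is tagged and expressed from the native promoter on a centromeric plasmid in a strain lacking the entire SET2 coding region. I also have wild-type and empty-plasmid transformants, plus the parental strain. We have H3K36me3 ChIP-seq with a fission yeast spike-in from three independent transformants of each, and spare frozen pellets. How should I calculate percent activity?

Most people would set the empty plasmid to 0% and the wild-type plasmid to 100%, and that is the right choice here.

That scale becomes misleading when a paralog compensates in the knockout and recedes once any rescue protein occupies their shared partners. Mammalian EZH1 appears able to do this after EZH2 loss, which is why such assays take their zero from a catalytically dead rescue. Your yeast has no second enzyme that makes this mark. The empty-plasmid signal is therefore assay background, which your mutants share, and you can use the data you have.

1. Fix one set of transcribed gene bodies that carry H3K36me3 in the parental strain, and use it for every sample.
2. Sum the signal over those regions and normalize it to the spike-in. Call the result S.
3. Check that the wild-type plasmid restores roughly the parental signal, so that 100% represents normal function. The empty plasmid should show no convincing enrichment.
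4. Blot the tag in your spare pellets, with a loading control, to see whether each mutant accumulates as well as wild type.
5. Within each replicate, calculate activity (%) = 100 × (S_mutant − S_empty)/(S_WT − S_empty), using controls processed in the same batch.
6. Rank the mutants by their mean scores and show all three values. Treat neighbors as unresolved when their difference is small compared with the scatter between transformants.

Mark any poorly expressed mutant in the ranking, because its low score may reflect a shortage of protein. Describe the scores as the ability to restore H3K36me3 in cells. A mutant at zero might have lost contact with nucleosomes or RNA polymerase II while keeping an intact active site, and it might still make H3K36me2. Those possibilities affect how you explain a low score, but the calculation stays the same.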